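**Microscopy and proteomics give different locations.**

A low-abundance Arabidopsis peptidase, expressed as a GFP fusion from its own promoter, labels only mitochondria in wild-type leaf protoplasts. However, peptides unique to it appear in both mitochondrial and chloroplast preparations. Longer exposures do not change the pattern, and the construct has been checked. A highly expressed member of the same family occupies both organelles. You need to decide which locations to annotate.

**Possible cause:** An abundant, redundant paralog can leave one pool of a scarce protein undetectable, so wild-type images cannot justify dismissing the peptides as contamination. The mechanism is unknown.

**Main test:** Transfect the unchanged construct in parallel into wild type and a verified, healthy knockout of the paralog.

**Second test:** Express a strong-promoter version in wild type.

**Imaging:** Use the tagged paralog as a chloroplast-positive control, and set thresholds for each genotype from cells carrying only the mitochondrial dye. At roughly 24 hours, image with identical settings chosen for faint chloroplast GFP. Assess overlap with chlorophyll in single sections, and record each preparation's fraction of positive cells.

**Interpretation:** Chloroplast signal in both tests supports dual targeting, whereas signal only after overexpression may be mistargeting. Annotate the conditions, without inferring wild-type amounts. Measure the peptidase transcript in the knockout to check for induction. A negative stable native-promoter line does not exclude the location.

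**Confirmation:** Evidence for this effect is thin, so check a positive result with a second knockout allele or by restoring the paralog.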